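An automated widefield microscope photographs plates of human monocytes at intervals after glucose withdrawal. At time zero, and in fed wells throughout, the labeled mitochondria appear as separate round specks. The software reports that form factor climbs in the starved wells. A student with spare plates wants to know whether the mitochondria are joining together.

**Does the climb demonstrate joining?**

No. Round specks start near 1, the lowest possible value of perimeter²/(4π × area). Both lengthening and budding during division push that value upward.

**What should the student do with the spare plates?**

The student should fix fed and starved cells at matching times and compare the longest diameters of mitochondrial profiles by electron microscopy, which resolves fragments that widefield optics blur together.

**How does that guide the answer?**

Smaller profiles point to fragmentation, even with a climbing score. Longer profiles, together with unbroken tubules, point to elongation.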